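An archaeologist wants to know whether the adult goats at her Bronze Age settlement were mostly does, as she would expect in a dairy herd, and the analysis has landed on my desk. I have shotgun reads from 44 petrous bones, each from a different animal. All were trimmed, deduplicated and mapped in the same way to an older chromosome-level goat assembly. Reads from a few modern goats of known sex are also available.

Above all, I must see where these goats cluster before adopting any cutoff. Imperfect references can depress apparent X dosage in both sexes. Even fresh sheep DNA on Oar_v4.0 puts females near three quarters, beneath the human 0.80 line. A similar shortfall here would remove does from the tally and make the herd look male, and I might wrongly blame preservation.

For each bone, I need X reads per base divided by reads per base on each of 29 autosomes. The ratios' mean is Rx, and its interval extends 1.96 × SD/√29 either side. Given two visible modes, roughly twofold apart, k-means with k = 2 will locate them. I'll mark two lines within the gap, scoring intervals wholly above the higher as does, wholly below the lower as bucks, and the remainder as unresolved.

The sheep lines of 0.65 and 0.50 cannot be assumed for ancient goats. I'll run the modern animals through my pipeline as a check, especially since a dairy herd might yield one mode, which k-means would split anyway.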